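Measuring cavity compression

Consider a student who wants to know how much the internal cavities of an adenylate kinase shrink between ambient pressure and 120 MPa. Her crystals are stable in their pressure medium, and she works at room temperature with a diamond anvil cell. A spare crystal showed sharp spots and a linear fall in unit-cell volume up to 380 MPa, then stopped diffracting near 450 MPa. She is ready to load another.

The natural choice is to compress steadily to the target, and here that is correct. An overnight wait well below a conformational transition is worth trying when the crystal must cross that transition and loses its order in doing so, probably through mixing of conformers. This student needs only 120 MPa, far inside the linear range, so she never approaches the damaging pressure. She should go directly there, let pressure and cell dimensions settle, collect her data, and compare the cavities with an ambient structure in the same medium.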